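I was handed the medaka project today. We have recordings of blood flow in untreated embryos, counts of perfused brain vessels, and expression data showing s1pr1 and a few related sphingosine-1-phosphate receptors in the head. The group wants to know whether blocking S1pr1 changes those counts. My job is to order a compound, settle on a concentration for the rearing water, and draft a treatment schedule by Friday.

Most people would order a mammalian S1PR1 antagonist and try about 1 µM. I can't rely on that, because those labels can mislead in zebrafish. There, the supposed S1PR3 drug TY52156 behaves as an S1pr1 blocker at 100 µM. At 50 µM, VPC23019 seems to hit S1pr1, S1pr2, S1pr3a and S1pr5a, while JTE013 leaves S1pr2 overexpression unrescued. Those assignments rest on limited phenotypic evidence, and I can't transfer them to medaka either.

So I need to match drugs to medaka receptors myself. I'll inject each receptor's mRNA separately at the one-cell stage, adjusting the amount until I get a reproducible defect. If a receptor gives nothing scorable, I'll have to list it as untested.

Next I'll split each injected group between vehicle and several doses of each antagonist, timed to medaka development, including receptors the drug supposedly spares. I want a drug and dose that reduce the affected fraction only in the s1pr1 group. That treatment goes into the perfusion experiment, and I'll check the outcome with a transient CRISPR knockout.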